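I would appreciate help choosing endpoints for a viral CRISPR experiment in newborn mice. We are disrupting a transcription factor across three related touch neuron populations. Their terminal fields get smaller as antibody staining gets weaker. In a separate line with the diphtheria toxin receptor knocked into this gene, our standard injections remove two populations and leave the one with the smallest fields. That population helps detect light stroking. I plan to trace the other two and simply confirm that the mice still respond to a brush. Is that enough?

Trace all three populations, and measure how well the mice detect touch. Receptor-mediated ablation also has a threshold. A neuron with few receptors can survive your dose while its locus supplies a useful amount of transcription factor, which CRISPR would then remove.

Start with fluorescent in situ hybridization in control ganglia at the age of editing. Identify the spared population with independent markers, subtract background from each cell's mean intensity, and verify specificity in confirmed knockout cells. If a sensitive assay shows no expression then or later, expect no direct effect.

If transcript is present and field size follows expression, predict that the smallest fields will contract further. Compare the same skin regions, confirm editing, and count neurons to distinguish shrinkage from loss. Use graded stimulus strengths to measure response probability, because a mouse with poorer sensation may still notice a brush.

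Support for this prediction comes from one retinal factor, so run a pilot before fixing group sizes. Attributing a deficit to the spared population will require editing restricted to it.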